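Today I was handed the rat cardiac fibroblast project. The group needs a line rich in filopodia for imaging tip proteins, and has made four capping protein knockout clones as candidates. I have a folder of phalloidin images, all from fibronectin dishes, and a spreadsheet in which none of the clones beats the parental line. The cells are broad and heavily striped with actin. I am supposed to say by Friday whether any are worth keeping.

Before I discard anything, I need to know whether these cells had a chance to make filopodia. Every image comes from one very adhesive coating. Mouse fibroblasts without capping protein can look just this striped on fibronectin while bristling on plain glass. I don't know whether rat heart cells do the same, or how big any gain would be, so I'll have to look.

The essential change is the surface. I'll put all five lines on untreated glass, on poly-L-lysine (0.01% for 30 minutes, then water rinses) and on fibronectin (20 µg/mL for one hour), at low density in identical serum. Trial fixations at 3, 6 and 18 hours should help me find the earliest point when everything has attached and the parentals have finished spreading.

My best candidates may be barely holding on, so I'll add warm 4% paraformaldehyde slowly and leave it for 20 minutes. Then I'll count from projected phalloidin stacks and rank clones by their excess over parentals on the matching surface. I also need movies, because retraction fibers would be useless for this project. My recommendation will name a clone and a substrate together.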